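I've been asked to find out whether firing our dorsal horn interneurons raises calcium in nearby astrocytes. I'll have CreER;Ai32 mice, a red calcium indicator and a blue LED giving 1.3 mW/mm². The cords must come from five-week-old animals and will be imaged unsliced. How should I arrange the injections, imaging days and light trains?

My stimulus depends on a protein that won't exist until I induce it. Switching a gene on only starts production, and a working amount may come much later.

If I gave tamoxifen a week ahead, I could see fluorescent neurons that barely depolarize. That happens in one dorsal horn line, probably because opsin keeps accumulating for weeks. Quiet astrocytes would then look indifferent to neurons that had never fired.

Induced Ai32 needs about three weeks in that line, so I'll inject at postnatal day 14 and hold the interval constant. Before imaging, I'll patch labelled cells and measure spike probability at 0.1, 2 and 10 Hz under my LED. I can't borrow a rate: constitutive Nts-Cre cells in unsliced cord often fail at 2 Hz, while parvalbumin cells in differently lit slices follow 10 Hz, for untested reasons. My trains will use only rates my own cells sustain.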